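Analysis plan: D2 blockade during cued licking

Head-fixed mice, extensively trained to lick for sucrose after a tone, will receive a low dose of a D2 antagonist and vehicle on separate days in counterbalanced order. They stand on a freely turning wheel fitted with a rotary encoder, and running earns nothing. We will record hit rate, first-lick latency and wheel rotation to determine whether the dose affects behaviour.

Licking and running will have separate predictions, because spontaneous movement can decline under dopamine blockade too weak to disturb a rehearsed response to a cue. We expect running may fall while licking holds.

We will divide wheel distance by recorded minutes, then estimate within-mouse differences from vehicle for running, hit rate and latency. Reduced running will count as a drug effect even with perfect licking. Normal lick latency alone will never be reported as normal movement. This ordering is unconfirmed for our apparatus, so all three estimates will carry confidence intervals.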